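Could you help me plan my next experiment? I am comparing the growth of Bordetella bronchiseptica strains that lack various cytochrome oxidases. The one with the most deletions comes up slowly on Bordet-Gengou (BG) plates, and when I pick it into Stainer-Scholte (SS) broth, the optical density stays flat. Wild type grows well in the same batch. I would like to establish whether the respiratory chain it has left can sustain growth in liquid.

The standard response is to declare a growth defect or wait for a suppressor, but both assume that the plate your cells came from is irrelevant. It can decide the outcome. A strain left with just the Cta1 oxidase will not grow in SS broth straight from BG, yet does about as well as wild type after growing on SS agar, with no secondary mutation found to explain it. That is qualitative evidence from one background, so treat my plan as a test.

First, solidify your broth recipe, supplement included, with about 1.5% agar. Streak the frozen mutant on BG at 37°C for 72 hours, start wild type the following day, and confirm hemolysis.

Next comes the part that matters most. Transfer typical colonies of each strain to the SS plates for one passage at 37°C. Look every day, expecting perhaps two or three days before you can pick. This separates the move to defined nutrients from the move to liquid. Time fresh BG plates to be ready on the same day.

Then inoculate broth at equal density from both agars, for both strains, and shake at 37°C. If the mutant grows only from SS agar, your flat curve points to its history. If neither source works while wild type grows, a real defect in this broth becomes likely.

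If it recovers, start at least three cultures per strain from separate SS colonies and dilute each to an OD600 of 0.1, around 3.5 × 10^8 CFU/mL. Track colony counts as well as turbidity, since viability can drop after about 30 hours while OD600 barely moves. Use SS agar for counting if you can, or wait 72 hours with BG.

Finally, sequence the recovered culture and its parent. Normal growth without an explanatory mutation would support the conclusion that the remaining chain is sufficient.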